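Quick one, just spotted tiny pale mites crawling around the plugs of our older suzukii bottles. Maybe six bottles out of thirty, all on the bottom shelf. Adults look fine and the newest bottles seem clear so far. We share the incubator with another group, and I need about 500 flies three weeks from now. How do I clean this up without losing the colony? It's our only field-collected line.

You can very likely save the line by moving adults rapidly through fresh food. These are probably culture mites, which build up in old bottles.

- Today, bag the six bottles and freeze them for 48 hours before disposal. If you need their adults, tip them off first and quarantine them elsewhere.
- Check the other bottles under a dissecting scope, especially plugs and pupal cases.
- Transfer adults from clean-looking bottles to fresh food every two or three days, three times over. Use a few hundred from many bottles to preserve diversity.
- Tell the other group so they can check too. Wash shelves and trays with hot detergent, then wipe with 70% ethanol. Avoid miticide sprays.
- Use tight, dense plugs and stand bottles, not touching, in shallow soapy water.

For your 500 flies, start ten to twelve bottles this week with about 20 females and 10 males each. Development takes roughly two weeks at 22 to 25 °C, so allow for the adult age you need. The transfer bottles can count if they stay clear.

Keep two or three backup bottles in another room, inspect twice weekly for a month, and discard cultures by four weeks. If mites return, restart from pupae brushed clean and checked under the scope.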